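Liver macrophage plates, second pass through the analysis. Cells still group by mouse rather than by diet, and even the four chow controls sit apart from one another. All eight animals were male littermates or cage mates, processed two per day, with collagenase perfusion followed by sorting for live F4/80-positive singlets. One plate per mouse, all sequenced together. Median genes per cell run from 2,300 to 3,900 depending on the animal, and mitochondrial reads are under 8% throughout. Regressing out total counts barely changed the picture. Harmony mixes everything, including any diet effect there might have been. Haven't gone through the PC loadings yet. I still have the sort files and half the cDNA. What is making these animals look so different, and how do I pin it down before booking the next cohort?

My best bet is variation in perfusion and digestion, although mouse and plate are confounded. I'll start with the PC loadings, using chow animals alone.

- Fos, Jun and Hspa1a would mean digestion stress, calling for fixed timings and transcription inhibitors.
- Clec4f and Timd4 versus Ccr2, or endothelial Kdr, would mean different sorted populations, so I'd check the sort files and add TIM4 and CD31.
- Alb and Apoa1 would mean hepatocyte carryover, needing extra washes.
- PCs tracking gene detection would suggest plate quality. Remaking libraries together from leftover cDNA tests only the steps after amplification.

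I'll also check whether same-day pairs resemble each other, then test diet on per-mouse pseudobulk without Harmony. Next cohort, I'll pair diets each day, alternate their order and split mice across shared plates.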